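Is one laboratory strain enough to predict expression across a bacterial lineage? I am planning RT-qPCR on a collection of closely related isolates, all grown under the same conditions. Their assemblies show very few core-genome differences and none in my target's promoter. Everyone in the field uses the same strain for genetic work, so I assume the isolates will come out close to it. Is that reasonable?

Check its restriction-modification genes first. Strains often become favorites because they accept DNA, sometimes through lacking a system whose methylation also affects transcription. In group B Streptococcus, SagCOH1II blocks transformation and elevates nanR in the roughly 91% of CC17 isolates that carry it. BM110 lacks it and has deletion-mutant levels of nanR, so most of its close relatives should read higher.

Compare intact systems between your reference and isolates. Where they differ, confirm activity using an enzyme blocked by that methylation, which should spare carrier DNA, and look for the motif just upstream of your target. Among n independent isolates at prevalence p, expect n × p carriers.

Choose dilutions after running a cDNA series on one carrier and one noncarrier. Keep both in every run, and compare normalized expression by carriage, with isolates as replicates.

That comparison is necessary because the nanR evidence is narrow, and other genes may rise, fall or stay unchanged. If all your strains share the same active systems, this particular bias does not arise.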